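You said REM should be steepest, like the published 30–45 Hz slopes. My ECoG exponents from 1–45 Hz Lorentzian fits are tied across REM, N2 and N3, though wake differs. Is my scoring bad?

Probably not. A near tie across N2, N3 and REM, with wake higher, is what to expect from intracranial 1–45 Hz knee fits, and I should have limited my prediction to the 30–45 Hz slope. A Lorentzian exponent describes the falloff above the knee, while sleep stage mainly moves the knee itself. A lower knee steepens a broadband straight line even when that falloff is unchanged.

The quickest check is to plot knee frequency, k^(1/χ) for knee parameter k and exponent χ, by stage within each patient. Expect it highest in wake and lowest in N3, though REM and N2 may not separate. Then fit a straight line in log-log space over 30–45 Hz on the same epochs, stopping at 40 Hz if a mains notch intrudes. If REM comes out steepest, the fitting choice explains the mismatch.

Next, plot residuals by stage. Knees near or outside the fit limits, or slow waves and spindles absorbed into the background, make the exponent unreliable. Fitting stage-averaged spectra helps stabilize it. Also split channels by region, since local ECoG need not match scalp averages.

I would only revisit scoring if the knees and narrowband slopes also tie and your REM epochs look wrong, with frequent scalp spindles or sustained chin tone. In that case, have someone blindly rescore about 20 epochs per stage, away from transitions and epileptic spikes. If the labels hold, report knee frequency as your main stage measure, alongside the tie and narrowband slope.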